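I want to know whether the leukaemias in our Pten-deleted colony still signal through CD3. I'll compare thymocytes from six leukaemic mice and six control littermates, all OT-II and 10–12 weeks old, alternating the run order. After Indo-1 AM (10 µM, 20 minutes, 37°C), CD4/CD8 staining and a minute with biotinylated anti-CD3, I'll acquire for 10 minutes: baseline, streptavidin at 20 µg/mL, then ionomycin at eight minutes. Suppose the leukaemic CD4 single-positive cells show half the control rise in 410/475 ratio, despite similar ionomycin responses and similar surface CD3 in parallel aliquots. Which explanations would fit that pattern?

Your controls narrow the possibilities usefully. Similar surface CD3 argues against there being less receptor to crosslink, while similar ionomycin responses with a ratiometric dye make poor loading or a failing readout unlikely. Ionomycin bypasses the receptor, so the difference probably lies between CD3 engagement and calcium mobilisation.

One concern is that the OT-II transgene, which alters thymic selection and receptor tuning, produces the low response itself. However, both groups carry it, and anti-CD3 bypasses peptide specificity. To halve the response in only one group, it would have to interact with Pten loss or transformation. That could affect how widely the finding generalises, but it would still be a real property of the leukaemias in your colony, which is what you are asking about.

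The CD4 single-positive gate may also contain blasts at a different developmental stage from the control cells. Maturation does affect calcium responses, so this could contribute to the reduction, although it would not undermine the evidence that CD3 still signals. Likewise, a halved average could mean that every cell responds weakly or that only some respond. For residual normal cells to supply the whole response, they would need to make up roughly half the gate, which is unlikely in a thymus overtaken by leukaemia. Your single-cell ratio distributions and scatter will help distinguish these cases.

The likeliest reading is that the leukaemic cells still signal through CD3, but with attenuated coupling to calcium. This would fit reduced Lck, ZAP-70, LAT or PLCγ1 activity, stronger negative feedback through CD5, Cbl or phosphatases, or outgrowth of clones that were already poorly responsive. Reduced IP3-mediated release or store-operated entry also fits, since a high ionomycin dose can mask either. Phospho-ZAP-70 and phospho-PLCγ1 staining, followed by thapsigargin with calcium add-back, would help locate the change. Separating Pten loss from transformation would require preleukaemic Pten-deleted mice.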